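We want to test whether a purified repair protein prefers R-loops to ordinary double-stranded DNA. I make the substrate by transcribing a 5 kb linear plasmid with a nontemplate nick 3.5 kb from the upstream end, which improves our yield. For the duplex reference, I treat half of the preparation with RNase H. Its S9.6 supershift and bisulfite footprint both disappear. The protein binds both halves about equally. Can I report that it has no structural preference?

Not yet, because your reference may contain forks and gaps. A strand displaced from a nick can base-pair with itself and stay folded after the RNA is gone, leaving the template unpaired. Your protein could bind either feature. The lost supershift shows hybrid removal, but the lost footprint does not prove reannealing, since self-paired DNA can also resist bisulfite.

Digest fresh substrate with RNase H and S1 simultaneously, choosing an S1 dose that barely cuts nicked, untranscribed DNA. Include no-enzyme and single-enzyme tubes, and repeat the set on unnicked and untranscribed samples. Gaps of 100–200 nucleotides should yield a sharp 3.5 kb fragment and a 1.3–1.4 kb smear, strong only in the nicked, transcribed double digest.

Gap lifetimes are unknown, so also add S1 at several delays after RNase H, including the delay used before your binding assay. Cleavage above the controls at that point indicates that your reference still has gaps.

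Then repeat the binding comparison using nicked, untranscribed DNA as the duplex reference, with unnicked DNA alongside to reveal binding to the nick itself.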